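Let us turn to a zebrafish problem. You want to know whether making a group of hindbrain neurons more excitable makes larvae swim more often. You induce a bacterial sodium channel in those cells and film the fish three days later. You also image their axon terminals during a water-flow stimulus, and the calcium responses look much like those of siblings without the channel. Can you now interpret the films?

Not yet. After days of channel expression, axonal and dendritic calcium can return to normal while spiking stays nearly abolished. That is known from one channel in fly Kenyon cells, so check your own neurons. On day three, when you film, patch the cell bodies, inject increasing one-second current steps, and count only fast, narrow spikes. Compare with identically induced siblings lacking the channel. More spikes at the same current mean greater excitability, and fewer mean suppression. If you cannot patch, image cell bodies and average every cell's response, including the silent ones.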